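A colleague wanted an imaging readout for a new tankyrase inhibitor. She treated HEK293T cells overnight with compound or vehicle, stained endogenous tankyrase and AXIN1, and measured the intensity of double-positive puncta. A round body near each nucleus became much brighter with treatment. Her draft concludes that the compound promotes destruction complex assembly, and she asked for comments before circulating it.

The brightening does not yet support that conclusion. Like their HEK293 parent, these cells express adenoviral E1B-55k. It can pack native tankyrase, AXIN1, APC and DVL2 into an aggregate beside the nucleus, generally one per cell and 1–4 µm in diameter. Tankyrase inhibition brightens both of her markers there, so she could get this picture without forming any normal complexes.

She should repeat both treatments with an E1B-55k antibody included, segment that channel in three dimensions, and fill the shells. Puncta overlapping the mask belong in their own category and should be removed before she thresholds fainter ones. For 100 or more cells per condition, she should report aggregates, other foci and diffuse staining.

Next, she should test whether the response survives E1B-55k knockdown, using two separate siRNAs, a control and an immunoblot at roughly 72 hours. It should also hold in an unrelated, E1B-55k-free line.

These bodies are not equally evident in every laboratory, and sitting near the nucleus does not make hers artificial. Her own staining and knockdown must decide.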